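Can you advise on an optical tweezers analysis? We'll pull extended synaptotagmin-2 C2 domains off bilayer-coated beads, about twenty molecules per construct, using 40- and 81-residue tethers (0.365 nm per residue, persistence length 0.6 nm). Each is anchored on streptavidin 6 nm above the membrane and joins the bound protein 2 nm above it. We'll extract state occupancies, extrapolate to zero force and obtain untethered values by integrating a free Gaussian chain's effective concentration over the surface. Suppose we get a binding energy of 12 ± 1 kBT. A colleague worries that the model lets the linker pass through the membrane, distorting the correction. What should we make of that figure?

You can keep 12 ± 1 kBT. Your colleague is right about the model, but with this geometry the error is roughly 0.1 kBT or less.

The linkers have contour lengths of 14.6 and 29.6 nm. Their variances normal to the membrane, σ² = 2PL/3, are about 5.8 and 11.8 nm², giving spreads of 2.4 and 3.4 nm from an anchor 6 nm up. Most conformations therefore never touch the surface.

We can estimate what an impenetrable wall would remove. Among chains ending 2 nm above it, the surviving fraction is 1 − exp(−2 × 6 × 2/σ²), or about 0.98 for the short linker and 0.87 for the long one. Among chains with a free end, it is erf[6/(σ√2)], or about 0.99 and 0.92. The effective concentration changes by the ratio of these fractions, falling by under 1% and about 5%, respectively.

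Because energy depends on the logarithm of concentration, even the longer tether's value shifts by only about 0.06 kBT, far inside your uncertainty. The free-chain correction is adequate.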